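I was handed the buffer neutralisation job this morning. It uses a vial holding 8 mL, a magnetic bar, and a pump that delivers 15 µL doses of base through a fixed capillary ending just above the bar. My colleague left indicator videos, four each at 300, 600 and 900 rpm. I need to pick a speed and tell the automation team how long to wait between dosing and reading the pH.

I should compare the three speeds directly and set the wait from the measured times. Is anything missing from the videos I have inherited? If the base were dripping from above, I would want several release heights at each speed, since a short fall can accelerate mixing severalfold when the stirring is strong enough. But this capillary ends down by the bar. Each dose emerges straight into moving liquid, so there is no fall to account for, and speed is the variable to examine.

I will crop all twelve videos to the same region and follow the standard deviation of normalised green intensity. For each, I will note when it has moved 95% of the way to its final plateau. Then I will plot the individual times against speed. If 600 and 900 rpm are indistinguishable within their scatter and both beat 300, I will take 600.

The wait should cover the slowest replicate at my chosen speed, plus the electrode's settling time and a margin. I will confirm that the pH is steady by then with a real dose.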